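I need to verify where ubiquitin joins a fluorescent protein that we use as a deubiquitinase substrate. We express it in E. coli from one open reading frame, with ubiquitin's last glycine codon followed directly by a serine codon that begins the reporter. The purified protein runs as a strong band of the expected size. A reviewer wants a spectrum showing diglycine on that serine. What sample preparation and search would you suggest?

Use a standard reducing gel and an overnight trypsin digest. Diglycine on serine needs special care when it is attached to the side-chain hydroxyl, because that ester can be partly lost during heating or long incubations near pH 8. In that case you would test survival with a charged E2 serine mutant and keep scarce material unheated. Your protein is translated as one chain, so the glycine is joined to the serine's backbone nitrogen by an ordinary peptide bond.

Boil a few micrograms in sample buffer with DTT, run the gel and cut out the full-length band. Reduce it, alkylate with chloroacetamide, and digest at 37 °C in 50 mM ammonium bicarbonate. Extract the peptides and acquire routine LC-MS/MS data.

Add the complete fusion to your search database. Trypsin cuts after ubiquitin's arginine 74, so the junction peptide will begin with the two glycines and continue into the reporter. It needs no variable diglycine modification, since those residues are already in the database entry. Send the reviewer the accurate precursor mass and an annotated spectrum with fragments spanning the junction.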